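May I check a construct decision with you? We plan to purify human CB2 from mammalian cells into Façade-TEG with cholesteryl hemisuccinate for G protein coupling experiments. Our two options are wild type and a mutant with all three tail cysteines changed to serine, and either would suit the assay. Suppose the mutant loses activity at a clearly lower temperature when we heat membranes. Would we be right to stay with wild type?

You would. The danger in choosing from membranes arises with two of CB2's single tail mutants. The one lacking the palmitoylated cysteine appears unharmed there but is much less stable in your detergent, while the one altered at a nearby cysteine appears impaired and does almost as well as wild type once purified. A choice between those two has to be made in detergent.

Your alternative has all three cysteines replaced. That mutant is less stable than wild type both in membranes and in Façade-TEG with cholesteryl hemisuccinate, so the membrane reading points the right way for exactly the receptor and detergent you intend to use.

Carry out the membrane comparison in the ordinary way. Prepare the two samples side by side, use one ligand condition and heating schedule, and cool the aliquots on ice before measuring G protein activation. Express each value as a fraction of that construct's unheated activity, and compare the gap with the spread among replicates. There is no need to purify the triple mutant for this decision. Put your purification effort into wild type.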